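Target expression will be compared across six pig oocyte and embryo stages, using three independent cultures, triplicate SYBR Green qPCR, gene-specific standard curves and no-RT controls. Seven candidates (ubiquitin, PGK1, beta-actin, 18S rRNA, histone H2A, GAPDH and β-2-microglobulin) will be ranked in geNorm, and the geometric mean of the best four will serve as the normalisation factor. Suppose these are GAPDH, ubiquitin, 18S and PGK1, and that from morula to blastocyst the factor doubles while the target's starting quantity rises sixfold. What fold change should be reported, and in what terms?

The straightforward reading is a threefold increase, because the target's starting quantity rises sixfold while the normalisation factor doubles. The standard curves have already accounted for differences in amplification efficiency.

That reading could be distorted if the factor followed one pathway instead of the general amount of cDNA. GAPDH and PGK1 are both glycolytic, and geNorm favours genes whose ratios stay constant, so shared regulation could flatter their ranks. However, they supply only half the weight of the geometric mean, with the rest coming from ubiquitin and 18S, which serve unrelated functions. Any shift peculiar to the pair therefore enters the factor as its square root. If both rose 1.5-fold relative to the other two, the factor would be about 22% too high and the target's increase would be about 3.7-fold. Even a twofold divergence would give about 4.2-fold. Glycolysis tends to increase towards the blastocyst stage, so any such bias would probably make threefold a little conservative. To erase the increase, the pair would have to fall ninefold relative to ubiquitin and 18S, which is implausible here.

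The threefold reading holds. Report an approximately threefold increase in target expression from morula to blastocyst, relative to the geometric mean of GAPDH, ubiquitin, 18S and PGK1, with uncertainty calculated from the three independent cultures. Describe it as normalised relative abundance, since it does not measure copies per cell or per embryo.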